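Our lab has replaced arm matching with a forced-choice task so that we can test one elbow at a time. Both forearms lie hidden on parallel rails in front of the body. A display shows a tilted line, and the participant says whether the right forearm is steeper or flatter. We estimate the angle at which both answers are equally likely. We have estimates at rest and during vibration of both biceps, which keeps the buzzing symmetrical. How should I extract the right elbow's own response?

Subtracting those estimates gives you the response to stimulating both arms. Spoken answers remove the left arm from the reporting, but its spindle signals still reach the brain, which seems to compare them with the right arm's when the forearms line up. Your extension illusion is therefore likely to fall about 2–3° short of the right-only value.

The most useful change is to turn the left rail roughly 90° outward without altering its elevation. You can then keep vibrating both sides with little influence from the left.

The expected size comes from sparse evidence using pointers, so verify it with your display. In each rail position, interleave right-only and two-arm vibration randomly, keeping vibration time equal and allowing resting judgements to recover between runs. Express the equal-choice angle in degrees above horizontal and subtract the vibrated value from the resting one. Then test the posture-by-vibration interaction within participants. Adding left vibration should matter mainly with parallel rails.

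Finally, ask for judgements of the vibrated left forearm in both positions. Similar illusions would suggest that turning the rail has not merely weakened the stimulus.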